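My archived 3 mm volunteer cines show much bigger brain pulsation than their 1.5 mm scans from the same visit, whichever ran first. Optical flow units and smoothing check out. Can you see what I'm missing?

My best bet is that the 3 mm scans read high. With phase-based optical flow, voxels coarser than about 1.8 mm can inflate displacement even with matched smoothing and matrix size. Partial volume is the likely, though unproven, reason. At 3 mm, more tissue voxels contain some CSF or vessel, whose brightness changes over the cardiac cycle, and optical flow reads that as displacement. The 1.5 mm scans are the safer estimate, but may read low, because noisier images can pull gradient-based estimates towards zero.

You can separate these with the archive. Downsample the 1.5 mm cines to 3 mm, ideally by cropping k-space and matching slice thickness. Pad the images to a common matrix, since its size can change the tracking filters, then track again. If the amplitude rises to match, the cause is resolution or noise. An excess concentrated near the ventricles and cortex that vanishes in well-eroded tissue masks points to partial volume, so exclude those borders by the same distance in millimetres at both resolutions.

To test for under-reading, shift a frame from each protocol by a known 0.1 mm, add realistic noise and see what you recover. If the fine scans fall short, denoise them by keeping the first few cardiac harmonics before tracking.

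If downsampling doesn't close the gap, compare the headers for TR, lines per segment and acceleration. Finer scans often have poorer true temporal resolution despite the same frame count, which flattens the systolic peak. Filter both to the same temporal resolution to check.

Until they agree, don't pool amplitudes across protocols or rescale them, as there is no established correction factor. For new scans, stick to one resolution between 1.2 and 1.8 mm. A phase-contrast or DENSE scan on one volunteer would show which is closer.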